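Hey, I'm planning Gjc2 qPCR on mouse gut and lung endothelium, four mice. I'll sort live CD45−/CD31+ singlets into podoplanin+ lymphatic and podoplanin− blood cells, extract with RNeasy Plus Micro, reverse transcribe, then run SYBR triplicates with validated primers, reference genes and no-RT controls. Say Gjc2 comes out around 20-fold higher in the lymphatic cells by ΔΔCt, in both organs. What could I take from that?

A 20-fold difference is about 4.3 cycles, so an artefact would need to be large and favour the lymphatic fraction in both organs.

Digestion enzymes can trim surface markers, and warm incubation and sorting induce stress genes. However, both populations share that treatment, and brief exposure to antibodies, viability dye and cold buffer is unlikely to change Gjc2 selectively by that much. The podoplanin antibody also binds lung epithelium, gut stroma and glia, but your CD31 and singlet gates should remove most of those. Blood endothelium carrying podoplanin-positive debris would mainly dilute the enrichment.

Lysis releases genomic DNA, which matters because Gjc2's coding sequence lies in one exon and the lymphatic yield will be small. The kit's DNA eliminator column and your no-RT controls cover that. The RNA column's loss of short RNAs won't affect this transcript, and SYBR's binding to primer dimers should show in the melt curves.

You could conclude that Gjc2 mRNA is strongly enriched in lymphatic over blood endothelium in both gut and lung, consistent with connexin 47's known lymphatic role. Treat the fold change as approximate if the blood-cell Cts are near the detection limit. It is a population average, so a subset such as valve cells could supply much of it, and it doesn't establish protein levels or function.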